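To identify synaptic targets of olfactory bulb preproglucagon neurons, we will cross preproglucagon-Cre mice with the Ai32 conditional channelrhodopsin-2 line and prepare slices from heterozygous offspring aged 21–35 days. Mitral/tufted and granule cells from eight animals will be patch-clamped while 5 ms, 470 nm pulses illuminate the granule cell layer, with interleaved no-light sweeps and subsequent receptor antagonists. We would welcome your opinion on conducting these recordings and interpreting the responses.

Let's draw the chain: Cre removes a stop cassette, preproglucagon neurons make channelrhodopsin, light fires them, and we record whatever they contact.

Could the channel appear without Cre? No-light sweeps wouldn't reveal that, so we should consider how much leak it would take. Channelrhodopsin has a tiny single-channel conductance, and firing a neuron with a 5 ms flash requires a great many copies. Ai32's stop cassette keeps background far below the recombined level, so leak is unlikely to generate synaptic responses. A few slices from Cre-negative littermates at full light power would check this cheaply. We should also confirm that EYFP has the expected sparse distribution of deep cell bodies, since the cross labels any cell with a history of Cre expression.

The more practical question is whether a response is direct. Mitral and tufted cells excite granule cells, which inhibit them in return, so one flash can produce both direct and relayed currents. We would first record from a few fluorescent cells to establish reliable spike timing. In candidate targets, currents following that spike by roughly 1–3 ms with little jitter suggest a direct contact, while later, variable ones suggest a relay. Holding near −70 and 0 mV with a low-chloride internal separates excitation from inhibition. If glutamate antagonists abolish an inhibitory current, we read it as polysynaptic. Any stray photocurrent in the recorded cell would begin almost instantly and survive the blockers.

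We can go ahead with this design and attribute time-locked, antagonist-sensitive responses to activation of the preproglucagon-Cre population. For the key connections, loss in tetrodotoxin followed by rescue with 4-aminopyridine would support a monosynaptic contact. Single pulses will mainly reveal fast transmission, so a silent cell may still respond to GLP-1 released during trains, or may have lost its input during slicing.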